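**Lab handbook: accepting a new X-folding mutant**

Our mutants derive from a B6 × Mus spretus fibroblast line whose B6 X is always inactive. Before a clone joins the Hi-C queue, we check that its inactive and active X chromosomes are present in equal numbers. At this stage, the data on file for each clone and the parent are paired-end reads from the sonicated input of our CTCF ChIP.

The usual approach counts all allele-assigned reads, which is flawed in Hi-C because intrachromosomal contacts inflate the inactive X by an amount that can vary between clone and parent. ChIP input involves no proximity ligation, so that contact bias is absent and ordinary counting is appropriate.

1. Remove duplicates and poorly mapped reads, since they distort allele counts.
2. Tally all informative fragments by chromosome and allele. Do not select interchromosomal pairs, which in input are mostly chimeras or mapping errors.
3. Exclude autosomes with clearly unusual B6/spretus ratios, because aneuploidy would shift the baseline.
4. Divide the B6/spretus ratio on the X by that of the pooled remaining autosomes. This corrects the general mapping preference for the reference allele.
5. Accept values that fall around 1 within the normalized autosomal range, which reflects the library's noise. Hold other clones for X-paint FISH, since they may have gained or lost an X.
6. Obtain a karyotype when absolute numbers matter, because genome doubling leaves the ratio unchanged.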